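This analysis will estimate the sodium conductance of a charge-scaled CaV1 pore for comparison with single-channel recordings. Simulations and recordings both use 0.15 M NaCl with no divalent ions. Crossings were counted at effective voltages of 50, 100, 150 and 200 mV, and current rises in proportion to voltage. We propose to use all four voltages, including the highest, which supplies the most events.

Use all four voltages as proposed. High voltage becomes a problem when measuring Ca²⁺/Na⁺ selectivity in mixtures, where the preference created by calcium block can vanish near 200 mV. This pore is bathed in sodium chloride alone, so there is no such block to lose, and linearity directly supports the quantity being estimated.

Calculate each current as Ne/t, for N net crossings in time t and the unscaled elementary charge e. Fit current against effective voltage, weighting by uncertainty across replicates, and report the slope as the sodium conductance.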